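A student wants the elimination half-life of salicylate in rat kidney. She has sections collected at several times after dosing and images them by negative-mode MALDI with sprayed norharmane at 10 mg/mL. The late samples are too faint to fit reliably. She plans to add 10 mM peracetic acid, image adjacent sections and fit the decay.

**Will this rescue the late points?** Probably not. Expect 10 mM to perform worse than plain matrix. The benefit lies near 5 mM, and 1 mM changes little.

**What should precede the fit?** She should spray 0, 2, 3.5, 5 and 7 mM over replicate salicylate spots on undosed kidney and divide each mean intensity by the control's. The precise optimum is uncertain, and broad dilution steps can skip it.

**How should she choose?** She should inspect the tissue microscopically, since signal follows crystal quality, and require small, uniform crystals plus a gain exceeding scatter.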